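Dear colleague, how much can a molecule still do after everyone has agreed that it is gone?

In fruit flies, a classic deletion of the receptor Draper leaves the developmental pruning of neurons mostly normal, which suggests that another receptor shares the work. But the mutant still makes some protein. Disrupt the coding sequence properly and pruning fails consistently.

Likewise, a tetracycline-controlled switch that behaves well in E. coli can run almost fully on in Pseudomonas putida without inducer, possibly for want of repressor. The uninduced culture is then useless as a negative control. In both cases, a reputation for being off substitutes for a measurement.

Now to your plan.

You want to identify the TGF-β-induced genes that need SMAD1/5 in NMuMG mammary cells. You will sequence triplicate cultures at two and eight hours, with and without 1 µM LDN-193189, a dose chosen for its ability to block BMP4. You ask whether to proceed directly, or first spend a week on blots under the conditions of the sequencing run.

Your treated cultures must supply a zero, yet their credentials come from a different stimulus. Any activity that survives can keep sensitive responses going. Like the Draper mutant, they could make a necessary component look optional, and like the bacterial switch, the drug is being trusted outside the setting that validated it. Your list of dependent genes would be too short.

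Do the blots. This dose only partly reduces TGF-β-induced phospho-SMAD1/5, possibly because inhibited ACVR1 still presents SMAD1/5 to TGFBR1. Unlike the fly geneticist, you can remove the remainder with a second drug, since SMAD1/5 phosphorylation happens to be more sensitive to TGFBR1 inhibition than SMAD2 phosphorylation is.

Add 0.125–0.25 µM SB-431542 to the LDN-193189, and blot about an hour after stimulation. Avoid the customary 10 µM, which blocks both arms. Sequence with the lowest dose that returns phospho-SMAD1/5 to baseline while leaving phospho-SMAD2 nearly intact.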